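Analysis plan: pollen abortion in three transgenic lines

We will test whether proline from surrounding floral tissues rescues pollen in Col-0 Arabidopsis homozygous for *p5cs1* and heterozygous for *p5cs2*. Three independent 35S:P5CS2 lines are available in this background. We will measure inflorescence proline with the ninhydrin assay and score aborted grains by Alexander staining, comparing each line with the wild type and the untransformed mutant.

Under normal watering, these lines have low inflorescence proline despite the constitutive promoter, so failed rescue would tell us little. We will therefore retain all three and water them with 100 mM NaCl twice a week, from the onset of flowering until the experiment ends. Both control genotypes will receive identical treatment, so that salt effects are not credited to the transgene.

This restores floral proline to about the unstressed wild-type level, without rescuing or evidently worsening the pollen. We will base the primary pollen comparison on the salt-watered plants.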